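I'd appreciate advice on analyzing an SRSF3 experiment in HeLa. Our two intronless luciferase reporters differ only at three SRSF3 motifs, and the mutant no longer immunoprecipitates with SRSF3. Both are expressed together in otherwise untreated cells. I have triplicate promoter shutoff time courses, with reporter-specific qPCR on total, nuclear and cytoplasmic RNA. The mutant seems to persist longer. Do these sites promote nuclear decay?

Fit a decay curve for each reporter within each replicate, starting with total RNA. Normalize to a stable reference and to time zero, then regress the natural logarithm of the remaining fraction against time. If the plot is roughly straight, its slope is −k and the half-life is ln(2)/k. Report the paired mutant to wild-type half-life ratio with a confidence interval.

Next, compare the fractions after checking their purity. SRSF3 supports export, so nuclear persistence alone could reflect slower departure. Slower loss from both nuclear and total RNA supports reduced nuclear decay, provided altered export or cytoplasmic stability does not explain it.

Extra controls become necessary when SRSF3 is knocked down, because HeLa cells then also lose the exosome adaptor proteins RBM7, ZCCHC8 and MTR4. Your reporters share the same undepleted cells and therefore the same machinery, so you need no adaptor blots or rescues.

If the difference holds, go ahead and conclude that these SRSF3-bound sites promote the reporter's turnover.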